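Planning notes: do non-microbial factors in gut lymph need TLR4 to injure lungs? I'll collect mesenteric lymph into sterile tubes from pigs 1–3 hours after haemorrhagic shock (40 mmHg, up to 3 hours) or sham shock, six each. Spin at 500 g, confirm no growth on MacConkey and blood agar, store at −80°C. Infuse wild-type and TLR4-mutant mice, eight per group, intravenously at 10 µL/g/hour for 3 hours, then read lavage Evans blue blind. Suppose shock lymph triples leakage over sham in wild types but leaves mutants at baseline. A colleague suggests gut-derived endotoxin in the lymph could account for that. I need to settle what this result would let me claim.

Let's trace endotoxin from the gut to the blue dye. Shock weakens the mucosal barrier, so some could cross. Part goes into portal blood and the liver, and part enters lymph, where lipoproteins bind it and blunt its activity. Our spin removes cells but leaves endotoxin behind, the plates detect only living organisms, and freezing preserves it. Whatever entered the lymph therefore reaches the mouse, and TLR4 mutants would ignore it. Our colleague's route is possible.

Now we size the dose. We infuse 30 µL/g, or 0.75 mL for a 25 g mouse. Mice are fairly resistant to endotoxin, and marked lung leakage within hours generally takes intravenous doses of roughly a milligram per kilogram. Even allowing a tenth of that, our lymph would need about 3 µg/mL. A rough expectation for cleanly collected lymph is picograms to a few nanograms per millilitre, around a thousandfold short or more. The mouse's liver then clears much of it before it can act. Contamination from tubing should also affect sham lymph. A trace might amplify another mediator, but that mediator would still be needed.

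Finally, the dye travels on albumin and must cross both endothelium and epithelium to reach our lavage. Interstitial dye stays behind, so mutants at baseline could still have some milder injury. That narrows our wording without explaining away a threefold difference.

We could claim that culture-negative, cell-depleted shock lymph needs functional TLR4 to cause this alveolar leakage, assuming matched mouse backgrounds. Endotoxin alone is an unlikely cause, and host-derived factors are the best reading. To support the word "non-microbial" in print, we should measure endotoxin in the infused lymph with spike recovery, since cultures cannot establish that. We would not have shown that the factors bind TLR4 directly, because the receptor could act downstream of the initial damage.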